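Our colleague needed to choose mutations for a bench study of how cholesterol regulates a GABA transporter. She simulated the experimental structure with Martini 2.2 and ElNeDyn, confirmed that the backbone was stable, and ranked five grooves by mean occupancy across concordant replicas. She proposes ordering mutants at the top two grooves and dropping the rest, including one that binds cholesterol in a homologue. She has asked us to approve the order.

The order should wait, because the ranking assumes that each groove kept its shape. Her checks cannot reveal a core-facing side chain that has rolled outward in every replica. Such a residue could hide the best target or promote a false one.

She should measure tip-to-core distances for the bulky residues at all five grooves and compare them with the bead-mapped structure. Wherever one stays exposed to lipid, she should consult experimental structures and an atomistic run. Consistent inward packing there marks the flip as artificial. She should then compare occupancy in inward and outward frames.

If it differs, or inward frames are scarce, new runs are needed. These should start inward, with a harmonic restraint on that distance maintained throughout equilibration and production. Its centre is the reference distance, and its initial stiffness is RT divided by the atomistic variance, tuned only to match orientation. All other residues stay free.

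Once the orientation is verified and distant grooves prove little changed, she can present both rankings and choose mutants from the corrected one.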